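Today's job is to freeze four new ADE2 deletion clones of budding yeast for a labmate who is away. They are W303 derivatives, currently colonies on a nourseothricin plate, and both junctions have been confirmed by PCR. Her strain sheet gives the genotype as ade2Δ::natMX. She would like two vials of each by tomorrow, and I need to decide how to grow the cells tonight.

I should grow each clone overnight at 30 °C in liquid YPD with the customary 100 µg/mL nourseothricin, then freeze it in 15% glycerol at −80 °C. Selective broth is a concern when S. cerevisiae still carries a SAT1-flipper with FLP under the Candida albicans MAL2 promoter. Those strains grow poorly in it, probably because the marker keeps excising, and need selective plates instead. Her sheet says natMX, which is a stable marker with no recombinase to remove it. The ordinary overnight will do, so I will start four tubes this afternoon.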